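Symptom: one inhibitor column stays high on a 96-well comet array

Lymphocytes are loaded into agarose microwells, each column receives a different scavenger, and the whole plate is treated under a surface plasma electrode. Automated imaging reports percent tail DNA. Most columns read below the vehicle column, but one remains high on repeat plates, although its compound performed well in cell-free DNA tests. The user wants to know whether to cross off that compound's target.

Run a duplicate plate without plasma, keeping cells, doses, timing and temperature identical, and including buffer, vehicle and positive controls. Treated wells cannot distinguish failed protection from damage caused by the additive, which cell-free tests miss. Carboxy-PTIO, for example, can yield visual lymphocyte scores near 60% regardless of plasma. Findings vary, and some other cells and assays show no harm, so let your duplicate decide.

If the column is still elevated, lower the dose and recheck cell-free protection, or substitute another scavenger. Background subtraction cannot fix this. Keep the target listed as undetermined meanwhile.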